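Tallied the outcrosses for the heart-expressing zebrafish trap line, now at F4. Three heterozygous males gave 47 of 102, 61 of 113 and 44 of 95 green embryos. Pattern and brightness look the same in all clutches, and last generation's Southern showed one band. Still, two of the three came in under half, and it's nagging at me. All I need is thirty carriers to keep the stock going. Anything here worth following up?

No, your line is behaving just as it should. A heterozygote with a single insertion should give half green embryos, and you have 152 of 310, or 49%.

The individual males gave 46%, 54% and 46%. With clutches of about a hundred, chance alone routinely gives anything from 40% to 60%, and you'd see at least two of three fall under half about half the time. Together with the single Southern band and consistent expression, that points to one stably inherited insertion, so there's no need for more crosses or another blot.

For the next generation, I'd do the following:

- Raise about 45 to 50 green larvae, which gives you thirty adults at roughly two thirds survival. Go up to 60 if your nursery tends to lose half.
- Take similar numbers from each of the three clutches to keep some diversity in the background.
- Choose larvae with the usual heart pattern and an inflated swim bladder at about five days. Fluorescence identifies the carriers, so you can skip fin clipping.
- Split them between at least two tanks, so that one accident can't take the whole generation.

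Keep the three fathers until their offspring have produced green embryos of their own. If you haven't already frozen sperm from the line, they would be good males to bank before you retire them.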